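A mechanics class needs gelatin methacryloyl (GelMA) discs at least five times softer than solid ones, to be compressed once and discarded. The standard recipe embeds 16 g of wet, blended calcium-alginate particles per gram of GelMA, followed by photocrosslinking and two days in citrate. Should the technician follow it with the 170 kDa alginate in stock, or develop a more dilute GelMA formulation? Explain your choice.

Model answer: Blending gives irregular pores, but the class has no requirement for pore shape.

The recipe asks a polymer to exit through a surrounding network, and removal across a barrier is often incomplete. Long alginate can stay in GelMA after citrate treatment, probably because its chains are held back. Labs report differing outcomes, so anyone needing empty pores should check by fluorescence and consider heat-shortened chains.

For residue to matter here, however, it would have to change the property wanted. Partly leached discs are about as soft as cleared ones, and both should be roughly ten times softer than solid GelMA or more. The technician should therefore follow the standard recipe with the stock alginate, leach, rinse and hand out the discs.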